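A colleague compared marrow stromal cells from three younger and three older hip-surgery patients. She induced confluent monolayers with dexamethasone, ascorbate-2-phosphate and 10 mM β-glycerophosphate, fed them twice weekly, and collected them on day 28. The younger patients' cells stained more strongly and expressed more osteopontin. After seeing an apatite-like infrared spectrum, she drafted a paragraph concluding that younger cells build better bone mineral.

Her conclusion is premature. Free phosphate influences osteopontin, and its release from β-glycerophosphate varies between patients, over time and across feeds. She should repeat the induction, substituting 3 mM sodium phosphate at pH 7.4. Spectra can also pass nonspecific precipitate, so she should extract Tris-rinsed layers in 1 M HCl, quantify calcium with o-cresolphthalein complexone and phosphate with malachite green, and question any molar Ca:P well beneath 1.63. Not every laboratory finds the same benefit, so she should verify steady phosphate in her own used medium.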